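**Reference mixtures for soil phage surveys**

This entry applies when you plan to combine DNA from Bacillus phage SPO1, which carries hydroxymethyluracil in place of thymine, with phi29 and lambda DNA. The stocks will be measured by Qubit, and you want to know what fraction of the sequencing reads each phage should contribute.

1. Start with single-stranded ligation. It retains the differently modified DNA of T4, which multiple displacement amplification almost erases.
2. Allow for surplus reads. Qubit-pooled T4 yields roughly two to three and a half times its nominal share, although SPO1 may behave differently.
3. RNase-treat and clean SPO1 and lambda, then compare their NanoDrop-to-Qubit ratios, so that a measurement discrepancy isn't mistaken for library failure.
4. If SPO1's ratio is much higher, divide it by lambda's, multiply SPO1's Qubit mass by the result, and recalculate the fractions as provisional targets. Otherwise, start from the Qubit fractions.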